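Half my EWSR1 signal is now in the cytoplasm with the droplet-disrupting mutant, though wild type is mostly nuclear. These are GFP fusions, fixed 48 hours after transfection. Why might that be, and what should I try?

My first suspicion is that the mutations also weakened nuclear import. EWSR1 depends on a C-terminal PY-NLS and the neighbouring RGG region, so check whether you changed arginines or the tyrosine there. If so, restore them or add an SV40 NLS to both constructs.

If only the N-terminal low-complexity domain changed, reduced nuclear retention is likelier, and could be a real consequence of losing self-association. The added NLS should help there too.

Overexpression or clipped GFP could also contribute. Repeat with a quarter of the DNA, image live at 24 hours, and compare cells of equal total brightness. Run an anti-GFP blot for fragments, and keep GFP at the N terminus, away from the NLS. Match nuclear levels before attributing any functional defect to droplet loss.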